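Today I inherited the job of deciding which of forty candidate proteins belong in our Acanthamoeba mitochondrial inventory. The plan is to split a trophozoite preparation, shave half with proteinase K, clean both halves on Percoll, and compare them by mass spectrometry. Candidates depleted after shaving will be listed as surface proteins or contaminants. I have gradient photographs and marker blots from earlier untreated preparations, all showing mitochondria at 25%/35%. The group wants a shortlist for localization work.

The shortlist depends on whether both samples actually contain the mitochondria. Shaving removes little mass, but it can send intact mitochondria down to 35%/50%, probably because light membranes from other organelles come loose and stop acting as floats. If I took 25%/35% from both tubes, I could be comparing mitochondria with leftovers, and real matrix proteins would look like contaminants.

I therefore need a dense floor in each tube. Stock Percoll mixed 1:1 with double-strength buffer gives me 50% in 0.28 M sucrose, which I will dilute with isotonic buffer for the other layers. From the bottom, I will use 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

After washing away inhibitors, I will set aside the control half. The other gets 10 minutes of proteinase K at room temperature, titrated so that a surface marker is cut and an intermembrane-space marker survives. Then I will chill it, bring PMSF to 0.5 mM, add two volumes of cold inhibitor buffer, spin at 12,000 g for 6 minutes and gently resuspend.

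Both gradients go into a swinging-bucket rotor for 60 minutes at about 42,000 g and 4 °C. I will take about 2 mL from each interface by side puncture, keeping all four fractions separate. Each gets 12 mL of isotonic buffer and a 10-minute spin at 15,000 g.

Before submitting anything, I will blot all four for mitochondrial and contaminant markers and test protease protection, since sinking proves neither breakage nor cleanliness. If I get micrographs, I can score purity as mitochondrial area over the area of all cellular material.

I expect to compare the shaved lower band with the untreated upper band. Support for the shift comes from just one strain, though, and the float idea is untested, so my blots will make the final choice.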